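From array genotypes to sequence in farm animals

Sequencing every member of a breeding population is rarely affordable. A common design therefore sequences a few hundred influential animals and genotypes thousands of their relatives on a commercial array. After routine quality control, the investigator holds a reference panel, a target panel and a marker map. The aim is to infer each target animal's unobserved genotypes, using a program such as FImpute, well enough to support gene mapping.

Survey local marker density before imputing, exclude regions that block the run, and flag the other suspect regions. Ordinary filters miss stretches with abundant sequence variants but few array markers, where haplotypes are hard to distinguish. A single such stretch can halt FImpute for a complete chromosome, and those it gets through are often inaccurate.

The survey consists of counting both kinds of site in consecutive 1-Mb windows and comparing them with chromosome medians. No validated threshold exists, and an unusual window need not fail. After an abort, drop the most extreme block from the map and both panels, renumber the indices, and repeat the run. Dropped intervals are reported as untested.

Accuracy must also be judged locally. Use five-fold cross-validation, with sequenced animals of the target breed withheld and thinned to array density. Associations are doubtful wherever the window's mean correlation falls below about 0.7.

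Eagle followed by Minimac3 is a slower alternative that can complete troublesome chromosomes, although difficult regions remain inaccurate. Begin by retaining variants with R² above 0.4, and calibrate that limit against cross-validated accuracy.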